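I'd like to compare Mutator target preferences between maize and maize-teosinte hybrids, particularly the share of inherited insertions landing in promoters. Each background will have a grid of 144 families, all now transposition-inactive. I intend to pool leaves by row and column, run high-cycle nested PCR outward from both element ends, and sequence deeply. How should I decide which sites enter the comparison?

Accept either end at any abundance. In such maize libraries, about a quarter of sites are one-ended and counts span several hundredfold. Flanking sequence seems to contribute, so strict filtering could distort target preferences. Insertions detected in both pools usually agree within twofold.

Sample opposite leaves for rows and columns, merge ends, and call sites in exactly one of each. For each background, measure end bias and PCR-test about 20 one-ended or weak calls alongside 20 strong, two-ended ones, using several siblings apiece. Include that class if it confirms comparably, and otherwise require confirmation.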